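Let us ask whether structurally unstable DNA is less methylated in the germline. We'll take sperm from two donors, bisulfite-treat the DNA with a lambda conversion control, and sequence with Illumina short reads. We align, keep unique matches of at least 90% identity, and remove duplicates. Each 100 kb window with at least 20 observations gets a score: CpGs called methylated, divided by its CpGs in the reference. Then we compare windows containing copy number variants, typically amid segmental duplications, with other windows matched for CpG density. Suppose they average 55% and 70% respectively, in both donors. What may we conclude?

Consider what happens to a CpG that no retained read covers. It cannot be called methylated, but it still appears in your denominator because it is in the reference. It therefore counts exactly like an unmethylated CpG, and your score is approximately the true methylated fraction multiplied by the fraction of CpGs you could call.

That matters because short reads from segmental duplications often match several locations, especially after bisulfite conversion reduces sequence complexity. Your uniqueness filter discards them, so the variant windows will systematically lose more CpGs. With a denominator of observed sites, this would mainly cost precision and representativeness. With yours, it directly lowers the score.

The loss required is modest. Since 55/70 is about 0.79, identical methylation would give your result if the variant windows had just 21% fewer callable CpGs. That is entirely plausible amid segmental duplications. A minimum of 20 observations offers little protection when a 100 kb window holds roughly a thousand CpGs. Matching CpG density does not match mappability, lambda checks only conversion, and both donors would show the same artefact because they share the reference and pipeline.

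You cannot conclude from these scores that unstable DNA is less methylated in sperm. The likeliest reading is that much or all of the gap reflects missing coverage. Recalculate methylation as methylated calls divided by methylated plus unmethylated calls at adequately covered CpGs, then compare windows matched for callable fraction and mappability. As a direct check, simulate uniformly methylated reads and run them through the original pipeline to see how much of the gap it creates. I expect the difference to shrink substantially or disappear on rescoring. Any remainder would support an association in the mappable parts of these regions, while the duplications themselves would need long-read methylation data.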